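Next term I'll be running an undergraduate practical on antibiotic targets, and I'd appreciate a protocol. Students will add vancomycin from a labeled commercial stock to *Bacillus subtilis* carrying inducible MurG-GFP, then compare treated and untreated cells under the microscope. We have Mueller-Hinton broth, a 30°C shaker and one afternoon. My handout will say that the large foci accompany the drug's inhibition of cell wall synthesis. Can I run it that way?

Yes, you can. Large MurG foci cause trouble when they are used to work out an unknown compound's mechanism, because the ionophore valinomycin produces them too. Your students are using vancomycin, which is known to bind lipid II and block wall synthesis directly, without depolarizing the membrane. The mechanism is established before they look, and your sentence describes it correctly.

1. Before the class, try 0.5 µg/mL vancomycin on your strain. Adjust the dose until growth falls by 50–70% without lysis, so that students will see affected but intact cells.
2. On the day, grow the strain in Mueller-Hinton broth at 30°C with its inducer. Use the same inducer concentration as in your rehearsal, since expression level can alter the picture.
3. Time the culture to reach an OD600 of 0.3 as the session starts. This gives everyone exponentially growing cells.
4. Have each group split its culture, adding vancomycin to one tube and an equal volume of solvent to the other. Return both to the shaker so that the drug is the only difference.
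5. Mount fresh samples for imaging at 10 and 30 minutes. Keep the exposure settings the same for both tubes, and take a transmitted-light image of every field so that lysed cells can be excluded.
6. Ask students to record large and small foci separately across several fields. They should expect small foci in untreated cells, and large foci with loss of the small ones after vancomycin.
7. Have them relate the images to the known action of the drug. MurG makes lipid II, vancomycin binds that precursor, and the enzyme's redistribution accompanies the resulting stall in wall building.

The practical needs no additional reporter strains or dyes. Keep the handout's sentence and run the two-tube comparison as planned.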